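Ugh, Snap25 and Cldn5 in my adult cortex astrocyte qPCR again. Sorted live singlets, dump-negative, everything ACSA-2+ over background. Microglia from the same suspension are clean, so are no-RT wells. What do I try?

Try gating only the ACSA-2-bright population first. Taking everything over background includes dim events, which can bring in both neuronal and endothelial RNA, possibly as fragments or cells carrying bits of astrocyte membrane. Few neurons need to survive for that to happen. Clean microglia and no-RT wells make free RNA, reagent contamination and genomic DNA unlikely.

I'd make these changes in order:

1. Tighten the gate, keeping your dump. Draw separate bright and dim gates, view each on forward versus side scatter, and use their different profiles to place the boundary. Taking only the bright cluster may fix both markers. Titrate the antibody if they don't separate, and expect fewer events, including the loss of some dim astrocytes.
2. Require a live, nucleated cell. Debris without DNA passes as live with DAPI exclusion, so add a permeant DNA dye such as DRAQ5, plus calcein AM if you have a channel.
3. If Cldn5 persists, check that your dump includes CD31, as endfeet can stay attached to endothelium. If it's already there, confirm that it still stains after digestion, since papain can damage epitopes. Ly6C is a useful alternative in C57BL/6 mice.
4. Reduce material stuck to real astrocytes. Include DNase, triturate gently, remove myelin and debris thoroughly, and sort a dilute sample in purity mode.

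The right boundary can vary with region and enzyme, but one sort should check it and tell these causes apart. Collect your old gate, the dim fraction, the bright fraction, and bright events that are also nucleated and CD31-negative. Put about 5,000 to 10,000 of each straight into lysis buffer, then run Snap25, Cldn5, Aldh1l1 and a reference gene alongside unsorted suspension.

If the contamination concentrates in the dim fraction, the gate was the problem. If it drops only in the last fraction, keep the extra stains. If it persists throughout, sort some onto a slide and look for attached fragments or vessel pieces.

Judge success by depletion relative to the unsorted sample, because a late Snap25 Ct can persist in a good prep. If it remains high enough to matter, switch to SOX9-positive, NeuN-negative nuclei, or confirm your key genes in sections by RNAscope with an astrocyte marker.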